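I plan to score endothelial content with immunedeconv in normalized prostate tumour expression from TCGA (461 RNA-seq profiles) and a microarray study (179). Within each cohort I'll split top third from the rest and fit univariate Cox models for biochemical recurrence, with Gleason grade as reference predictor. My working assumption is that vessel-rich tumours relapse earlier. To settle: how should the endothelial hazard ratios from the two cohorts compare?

The methods in immunedeconv were built largely from purified cells or non-prostate tumours, and they rely on endothelial markers staying specific and measurable in your tissue. Prostate should meet that requirement reasonably well, since genes such as VWF and CDH5 remain predominantly vascular. For the algorithm to create a recurrence association, its score would have to follow some other prognostic feature more than vessels. That is unlikely for so distinctive a lineage, and agreement between MCP-counter, xCell and EPIC is easy to check.

Platform matters more for absolute values. EPIC assumes linear RNA-seq abundances, whereas arrays compress weak signals. Your within-cohort split needs only the ranking to survive, however, so scale differences drop out. Some misclassification near the cutoff could pull the array hazard ratio towards one, but should not reverse it. MCP-counter suits both platforms and would be a sensible common choice.

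If vessel-rich tumours do relapse earlier, expect both hazard ratios to be above one and broadly similar, probably weaker than a high versus low Gleason contrast. The array estimate should be less precise. Assuming roughly 80 recurrences in TCGA and 40 in the array study, the 95% intervals would extend about 1.6-fold and 1.9-fold either side of the estimates. The smaller cohort could therefore miss significance while agreeing with TCGA, and even a twofold gap between estimates could be sampling noise. Agreement would support an association with recurrence, while independence from grade would require both predictors in one model.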